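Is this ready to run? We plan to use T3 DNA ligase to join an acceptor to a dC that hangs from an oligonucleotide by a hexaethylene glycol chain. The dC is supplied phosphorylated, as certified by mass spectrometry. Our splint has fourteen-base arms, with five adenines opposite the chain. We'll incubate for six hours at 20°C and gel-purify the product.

A missing phosphate is the commonest worry, and your certificate disposes of it.

I'd pause, though, over any design that pairs a slack link with a stiff strut. A strut that is too long keeps the partners from touching, whatever catalyst is waiting for them.

Five stacked adenines would be a strut of about 28 Å, and your chain ordinarily reaches about 19 Å. With T4 ligase, adenine runs of this size ligate poorly, probably for that reason. I can only suspect the same with T3, but you could end up with little to purify and wrongly reject the enzyme.

So run a pilot first. The unpaired bases should either match the chain or be free to loop out, which favours a short run of thymidines. Order splints with two and with five thymidines, and compare them with yours at one, six and twenty hours on a denaturing gel. If reach is limiting, both should beat the adenines, with two probably best. Scale up the winner.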